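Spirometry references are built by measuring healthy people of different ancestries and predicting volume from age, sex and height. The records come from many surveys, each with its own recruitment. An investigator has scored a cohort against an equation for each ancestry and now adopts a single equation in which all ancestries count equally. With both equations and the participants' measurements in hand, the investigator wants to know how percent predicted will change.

The groups count equally only when summed over all ages. For one sex, let group g have constant weight w(g) and count n(g, a) in age band a. Its share there is

s(g, a) = w(g)n(g, a) / Σ w(k)n(k, a), summing over all groups k.

Suppose mean log volume at a given height is f(a) + c(g), a common age curve plus a group offset. A flexible fit that omits ancestry approaches

f(a) + Σ s(g, a)c(g).

Whenever shares trend with age, the second term can enter the fitted slope. If groups with larger volumes gain share late in life, decline looks slower. Refitting also estimates f anew, so the result can lie outside every earlier prediction.

This plausibly explains, without proving, why GLI 2023 forced vital capacity at average height surpasses even GLI 2012 European values beyond about 78 in women and 91 in men.

Since measured volume is unchanged,

new percent predicted = old percent predicted × P(old) / P(new),

where P is predicted volume. Evaluate this ratio across the cohort's ages and heights for each sex. Scores fall wherever it is below one.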